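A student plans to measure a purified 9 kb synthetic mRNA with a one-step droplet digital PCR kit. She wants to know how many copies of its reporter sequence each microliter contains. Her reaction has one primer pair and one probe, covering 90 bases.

**When can droplet workflows make intact RNA appear broken?**

They can do so when length is inferred from several regions sharing a droplet. Both one-step and two-step versions are vulnerable, with mixed results across labs, so such assays need checking on RNA of known integrity.

**Does that concern apply here?**

No. She counts one short target, so no regions must stay together and no assays compete.

**How should she proceed?**

She should run the kit normally with routine controls, divide −ln(negative fraction) by the droplet volume in microliters, and multiply by her overall dilution.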